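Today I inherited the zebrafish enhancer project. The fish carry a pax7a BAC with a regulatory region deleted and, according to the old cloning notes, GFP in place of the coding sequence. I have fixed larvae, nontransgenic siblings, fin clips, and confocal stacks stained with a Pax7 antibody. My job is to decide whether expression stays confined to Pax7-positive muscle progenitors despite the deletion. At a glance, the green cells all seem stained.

Could a wrongly green cell ever look Pax7-negative here? If the cloning left an antibody-binding piece of Pax7a fused to GFP, it would stain too, and I would miss exactly the ectopic expression I am seeking.

I'll start with single planes from both genotypes. Pax7 should be nuclear, so cytoplasmic signal matching GFP would worry me. I'll also reimage at higher gain for faint native nuclei.

The notes cannot settle what was built. I'll amplify fin DNA from the 5′ untranslated region into GFP, sequence it, and check the translation against the immunogen. Any fusion goes into Pax7-negative cultured cells for staining, beside plain GFP.

If the antibody sees it, I must drop the overlap and use an independent progenitor marker. I'll pair that with Pax7 in siblings and GFP in age-matched carriers, dividing double-positives by each label's total. Both fractions should agree between groups, even as the native pattern changes with age. To call individual cells ectopic, I'll want probes against pax7a RNA absent from the transgene transcript.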